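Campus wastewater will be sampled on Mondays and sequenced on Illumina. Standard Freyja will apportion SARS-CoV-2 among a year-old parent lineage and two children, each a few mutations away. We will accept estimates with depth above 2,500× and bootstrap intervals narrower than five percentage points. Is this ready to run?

Both acceptance tests take the model's structure on trust, yet a structure that is too rigid bends the estimates. In fluorescence-guided surgery, forbidding a rising spectral background forces leaked lamp light into the rest of the fit, probably understating weak tumour signals.

Here the rigidity is one barcode per lineage. After a year, parent genomes will carry extra mutations. Any shared with a child could inflate that child, suggesting a false takeover while passing both tests. Replace the barcode step before starting:

1. Load a full mutation-annotated tree covering the semester, including inferred ancestors.
2. Use WEPP to select and fit haplotypes, merging those below 0.5% into their nearest candidate, rarest first.
3. Refit until stable, for at most ten rounds, then sum into nonoverlapping lineages.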